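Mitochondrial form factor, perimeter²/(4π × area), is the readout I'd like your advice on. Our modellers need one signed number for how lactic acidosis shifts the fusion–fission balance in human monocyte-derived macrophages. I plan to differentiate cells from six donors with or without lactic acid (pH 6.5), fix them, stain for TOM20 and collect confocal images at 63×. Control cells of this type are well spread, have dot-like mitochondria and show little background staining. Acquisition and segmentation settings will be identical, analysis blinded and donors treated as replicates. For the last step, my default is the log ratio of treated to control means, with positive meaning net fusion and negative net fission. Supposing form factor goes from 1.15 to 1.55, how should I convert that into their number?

The arithmetic gives ln(1.55/1.15) = +0.30. For that to mean net fusion, the difference must be reproducible, the segmented objects must be individual mitochondria in both conditions, and their shape must have changed through joining or dividing.

Blinding and donor replication address reproducibility. Segmentation should also work in your controls, where spread cells and low background keep the dots distinct. But those facts describe only the controls. Differentiation at pH 6.5 could leave cells smaller, rounder or more diffusely stained. Mitochondria crowded within roughly 250 nm laterally, or 600 nm axially, would then merge in the image, and identical settings would not prevent it.

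Could that produce a change this large? A circle has a form factor of 1, while two equal circles just touching score 2. Starting from 1.15, you would reach about 1.55 if a third of the objects were touching pairs, or somewhat more allowing for blur. Your whole effect could therefore arise without any fusion, even in cells whose mitochondria had fragmented further. Since your controls are already near the floor of 1, extra fission would barely register, while clustering would readily push the value up.

Even real elongation could reflect more fusion, less fission or stretching of existing organelles. No transformation of fixed-cell form factor separates these, so the sign your modellers need is itself uncertain.

I would report +0.30 only as a change in apparent shape, calculated as the mean of the six within-donor log ratios with a confidence interval, and would not convert it. For their number, count fusion and fission events in live cells from both conditions, using a photoactivatable matrix marker to distinguish joining from touching. Then give them the log of the treated-to-control ratio of fusion to fission rate constants, normalised as their model defines them.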